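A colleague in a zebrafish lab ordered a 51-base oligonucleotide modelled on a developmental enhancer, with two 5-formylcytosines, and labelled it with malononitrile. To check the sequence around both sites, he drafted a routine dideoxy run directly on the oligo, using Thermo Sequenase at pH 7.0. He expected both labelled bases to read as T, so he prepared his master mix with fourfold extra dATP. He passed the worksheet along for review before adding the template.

Supplying more of the expected partner is a common way to help a polymerase over a modified base, but here it promotes the insertion that causes pausing. Both A and G can enter opposite this adduct, and chains receiving A tend to linger. His mix invites bands across all lanes at both sites.

He should remake it with the excess reversed: 150 µM dGTP against 37.5 µM dATP, plus dCTP and dTTP at 75 µM. The separate termination tubes then need 4.5 µM ddGTP, 1.125 µM ddATP, 2.25 µM ddCTP or 3 µM ddTTP, and two hours at 60 °C.

His interpretation also needs changing, because ddGTP termination can disguise a labelled site as C. To locate the adducts, he should include a reaction with 112.5 µM 3,7-dideaza-ddATP, possibly a custom order, and accept only strong bands beyond those in a terminator-free control.

That control will also show how well this lightly tested recipe suits his oligo. It has not been validated for genomic DNA, so he should not assume it transfers to embryo samples.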